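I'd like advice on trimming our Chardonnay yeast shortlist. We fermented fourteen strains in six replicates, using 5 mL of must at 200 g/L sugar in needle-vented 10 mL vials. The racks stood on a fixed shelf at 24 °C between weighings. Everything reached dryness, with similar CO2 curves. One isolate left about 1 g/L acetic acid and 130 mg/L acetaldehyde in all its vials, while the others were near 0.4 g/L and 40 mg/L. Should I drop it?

Drop that isolate, and treat its high values as a strain characteristic in this must.

I would hesitate if the vials had been on a shaker. Movement loosens agreement between replicates in these vessels, apparently by aerating them. It commonly brings acetic acid down in a 5 mL fill, but with only 3 mL, acetic acid and acetaldehyde both climb far outside the wine range across strains. Meanwhile, mean CO2 release still tracks that of larger shaken cultures.

Yours held 5 mL on a fixed shelf, which is the most repeatable of those arrangements. Your other strains also fall within ordinary wine values, roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

Carry on with the routine analysis:

1. Calculate each strain's means and confidence intervals.
2. Check that the standard deviation of total CO2 loss is under about 3% of each strain's mean, since labs have had mixed results with small vials.
3. Rank the remaining thirteen on your usual criteria, and take the best to cellar trials.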